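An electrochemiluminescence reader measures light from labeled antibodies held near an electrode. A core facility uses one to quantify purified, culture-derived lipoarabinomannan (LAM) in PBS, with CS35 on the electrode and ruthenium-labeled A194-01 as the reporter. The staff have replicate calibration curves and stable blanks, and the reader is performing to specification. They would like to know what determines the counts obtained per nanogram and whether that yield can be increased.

Work backward from the light. Net counts equal the number of captured molecules, multiplied by the reporters on each, multiplied by the counts per reporter. Instrument and label improvements address only the last factor. The first two depend on how many arabinan branch ends the antibodies can bind.

A nanogram of native LAM probably supplies far fewer such ends than its sugar composition implies, because many carry succinate or other esters. A blocked end can serve neither the capture antibody nor the reporter, so masking costs signal twice. Gentle alkaline hydrolysis removes esters without cutting the glycan and should therefore improve both factors.

Now consider the price, which is that the lipid anchor loses its fatty acids. This would reduce the first factor if LAM had to stick to plastic unaided. On this electrode, CS35 retains it through carbohydrate, so no net penalty is expected.

For the same antibodies in an enzyme-linked sandwich, the plateau comes at roughly eight to ten times less LAM. Treat that as a guide for this reader. The masking explanation is indirect, and breaking up aggregates could also help. Establish your own figure as follows.

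1. Divide the stock, and adjust one aliquot to 0.25 N NaOH.
2. Warm it at 37 °C, sampling after half an hour, one hour and two hours to find the briefest sufficient exposure.
3. Quench with equimolar acid, then desalt. Make a parallel reference using previously neutralized base.
4. Assay carbohydrate and equalize the concentrations, so that counts per nanogram are comparable.
5. Load twofold series onto blocked CS35 electrodes, spanning baseline to plateau and allowing three or four extra low points for hydrolyzed LAM. Keep incubation, reporter and read settings identical.
6. Express the improvement as the reference EC50 over the hydrolyzed EC50. For each detection limit, convert the mean blank plus three standard deviations into a concentration.

If the curves overlap, investigate handling losses and, with enough sample, confirm by proton NMR that succinate peaks at about 2.4–2.6 ppm are gone. Process calibrators and unknowns alike. Urine and serum need their own validation, and reagents that depend on the anchor or an ester need untreated LAM.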